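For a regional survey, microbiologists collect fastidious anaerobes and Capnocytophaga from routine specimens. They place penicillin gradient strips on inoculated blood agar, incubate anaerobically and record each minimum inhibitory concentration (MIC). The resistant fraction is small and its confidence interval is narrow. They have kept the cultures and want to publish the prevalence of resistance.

**1. What is the most important work remaining, and why?**

The team should retest the apparently susceptible cultures by reference agar dilution, taking either all of them or a random sample. In these bacteria, strips tend to place penicillin MICs too low, and something like half of the resistant isolates can pass as susceptible. A narrow interval gives no protection against this bias, and verifying only the resistant cultures cannot expose it. The direction of the error is better established than its size, so no fixed multiplier can replace retesting.

**2. How should they run the retest and judge the strips?**

They should prepare twofold penicillin dilutions bracketing the breakpoint in Brucella agar supplemented with 5% sheep blood, hemin and vitamin K. They spot about 100,000 colony-forming units of each culture, including the strip-resistant isolates and reference strains. Plates are read after 48 hours without oxygen, and later only when growth on drug-free controls is poor. Both methods must share a breakpoint.

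At least 90% of paired MICs should lie within one doubling dilution, and at least 90% of categories should match. Mismatches that just straddle the breakpoint should be noted. The very major error rate, which is false-susceptible results divided by reference-resistant isolates, should not exceed 3%. Using all isolates as the denominator disguises the misses.

**3. What figure should they publish?**

They should publish the reference rate. After random sampling, they estimate it as p + (1 − p)q, where p is the confirmed strip-resistant fraction of the collection and q is the fraction of retested strip-susceptible cultures found resistant.

Without agar dilution, nitrocefin testing for beta-lactamase offers a partial check, but a negative result does not prove susceptibility. The paper should then give the strip count, percentage and interval, and explain that strips can miss resistance, susceptible results went unconfirmed, and true prevalence may be considerably greater.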